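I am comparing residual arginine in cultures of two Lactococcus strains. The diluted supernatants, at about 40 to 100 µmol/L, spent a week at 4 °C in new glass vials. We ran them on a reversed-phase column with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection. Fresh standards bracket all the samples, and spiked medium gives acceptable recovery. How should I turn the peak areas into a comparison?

Read the concentrations from your standard curve as usual. Storage in unwashed glass inflates micromolar arginine in anion-exchange runs with amperometric detection, where arginine is barely retained and merges with an early peak from the vial. Your reversed-phase gradient retains arginine well beyond the early peaks, so that bias is negligible and no vial correction is needed.

Your samples also exceed this technique's quantification limit of about 10 µmol/L. Multiply each result by its dilution factor, then report the difference between strains with a confidence interval based on independent cultures.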